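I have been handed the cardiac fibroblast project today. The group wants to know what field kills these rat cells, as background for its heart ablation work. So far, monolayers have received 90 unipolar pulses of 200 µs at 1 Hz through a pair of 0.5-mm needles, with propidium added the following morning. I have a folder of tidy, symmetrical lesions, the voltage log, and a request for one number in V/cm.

I cannot trust these images just because they are tidy. Pulses this long can cover a thin cathode with insulating gas, redirecting current so that my model could be wrong at both needles. Voltage lost across the gas would tend to raise the estimate, but local errors could run either way, and I have no correction for them.

The overnight wait also worries me. Dead cells detach and survivors move in, which can shrink a lesion without spoiling its symmetry. Since the field falls roughly as 1/r, a radius slipping from 0.5 to 0.4 mm would add about 25%. I need fresh wells.

1. I will pair a 1.2-mm cathode with a 0.5-mm anode, 2.2 mm apart between centers. The evidence for these dimensions is thin, so I will watch for gas during my strongest train.
2. I will model the real electrodes, well, and liquid depth at 1 V, reading the field 5 µm above the bottom.
3. I will pulse in medium containing 25 mM HEPES, at a voltage that places the border 0.3–1 mm from the electrode. A thermochromic sheet under the tips will reveal heating.
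4. I will add propidium at 2–4 hours, since staining within minutes can count cells that would reseal. These fibroblasts are new to me and might die slowly, so I will also stain separate wells up to 24 hours and adopt the time of the largest lesion after resealing.
5. I will measure r from the anode center to the border, at right angles to the line between the needles. Cells may peel near the cathode, so I will avoid it.
6. I will calculate V × e(r), the applied voltage times the modeled field per volt.

Other labs have had mixed results, so I will verify that a second voltage moves the border while leaving the threshold unchanged. My number will cover only this pulse duration, count, and rate, and heart tissue will need its own validation.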